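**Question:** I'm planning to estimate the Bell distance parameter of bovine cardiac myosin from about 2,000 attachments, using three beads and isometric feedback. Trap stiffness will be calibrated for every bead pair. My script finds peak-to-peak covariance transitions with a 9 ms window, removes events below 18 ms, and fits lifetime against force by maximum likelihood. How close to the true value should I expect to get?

**Best answer:** The force scale is what people usually question, and calibrating every pair deals with that.

What your sample size can't help with is that the clock stops at the first sign of an ending. When something other than a real ending can give that sign, two processes compete to stop the clock, and you measure roughly the sum of their rates. Slow rates suffer most in proportion.

In your assay, the competitor is a short-lived covariance rise that can occur under feedback with myosin still attached, and which can pass even peak-to-peak detection. Imagine true rates of 60 and 12 per second at low and high load. Eight false endings per second would make them 68 and 20, lowering the distance parameter by about a quarter. Those numbers are only illustrative, as the spikes' frequency isn't established. If your traces contain them, though, expect myosin to look less sensitive to load than it is.

Add a merging step ahead of your 18 ms filter. Erase a gap only if it is shorter than twice the covariance window and motor-bead force stays away from baseline throughout. You need both tests, or you will also erase real rapid rebindings. Then filter, measure forces, and include the dead time in your likelihood. Confirm on the traces that load persists across erased gaps. Because the two-window limit is a working rule, report the fraction merged and the fitted parameter with no merging and with shorter and longer limits.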